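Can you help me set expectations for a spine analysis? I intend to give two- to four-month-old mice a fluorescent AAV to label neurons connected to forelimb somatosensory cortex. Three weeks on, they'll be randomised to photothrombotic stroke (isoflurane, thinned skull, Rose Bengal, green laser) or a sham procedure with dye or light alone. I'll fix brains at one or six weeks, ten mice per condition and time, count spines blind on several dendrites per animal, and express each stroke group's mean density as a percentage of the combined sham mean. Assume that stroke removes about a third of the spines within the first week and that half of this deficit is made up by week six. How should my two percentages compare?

Expect about 67% of sham density at one week and about 83% at six weeks, so the later value should be roughly 17 percentage points higher.

Losing a third of the spines leaves two thirds. Recovering half of that deficit adds back one sixth of the original density, giving five sixths.

Pooling the shams would mislead you if their density changed substantially over the five extra weeks through ageing, viral expression or recovery from surgery. That is unlikely here. These mice are past the steep phase of developmental pruning, labelling is well established after four weeks, and the sham procedure leaves the cortex essentially uninjured. As a rough illustration, a 4% decline in all mice would put each sham group only 2% from the pooled mean, making your values about 68% and 82%. Erasing the recovery would take a background decline of about 20%, which is implausible in healthy young adults.

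The combined sham mean is therefore a reasonable denominator. Average the dendrites within each mouse, and compare groups using those ten animal means.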